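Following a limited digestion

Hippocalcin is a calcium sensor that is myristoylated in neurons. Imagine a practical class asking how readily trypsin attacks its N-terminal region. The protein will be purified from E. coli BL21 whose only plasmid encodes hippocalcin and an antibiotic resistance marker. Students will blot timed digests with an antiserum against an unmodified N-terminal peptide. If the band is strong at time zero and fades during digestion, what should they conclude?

Compare each lane with an equal load of undigested protein, and read the fading as cleavage. An N-terminal peptide serum can miss intact protein when that protein carries Gly2-dependent acylation, but E. coli has no N-myristoyltransferase and this plasmid supplies none. The hippocalcin therefore carries neither myristate nor any palmitate that depends on it.

Divide the full-length band intensity at each time by its starting value. Plot that fraction against time, and report when half of the starting signal has been lost to digestion.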